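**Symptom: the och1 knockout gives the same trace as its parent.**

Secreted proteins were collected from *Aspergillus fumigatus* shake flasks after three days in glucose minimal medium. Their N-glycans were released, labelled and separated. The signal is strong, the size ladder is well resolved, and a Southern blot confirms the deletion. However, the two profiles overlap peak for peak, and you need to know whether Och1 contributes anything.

Suspect the medium first. In minimal medium, the parent makes no detectable Och1-dependent glycans, leaving nothing for the deletion to remove. Regrow both strains in Sabouraud broth, where these glycans appear, alongside minimal cultures. Use one broth batch and an uninoculated blank to track background. Include a constitutively expressing complemented strain. Look, also beyond Man9, for parental peaks absent from knockout and blank and rescued by complementation. Extra peaks in the constitutive strain alone indicate a functional but probably uninduced enzyme. Evidence across strains is lacking, so try other media if necessary.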